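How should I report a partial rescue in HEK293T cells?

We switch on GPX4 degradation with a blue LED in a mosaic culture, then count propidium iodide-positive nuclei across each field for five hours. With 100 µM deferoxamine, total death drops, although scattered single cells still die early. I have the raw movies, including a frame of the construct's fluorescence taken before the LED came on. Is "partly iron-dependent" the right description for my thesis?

Repeat the experiment with 100 µM 2,2′-bipyridyl, a chelator that gets through membranes, and score construct-positive cells on their own. Your scattered deaths may well be the triggered cells. Deferoxamine largely remains outside, where it can block spread without saving them, and preloading for hours won't cure that. A field total then looks like partial rescue.

Add bipyridyl 1:1000 from a 100 mM DMSO stock, perhaps 30–60 minutes ahead of the LED, and keep it there. Use the pre-light frame to sort cells, as the tag vanishes with GPX4. Compare each group's area under the death curve against 0.1% DMSO. If the positive cells are rescued, you have support for iron dependence.

You'll also want a dark bipyridyl well for toxicity, a no-degron light control, and proof that GPX4 still degrades. Pretreatment with 3–5 µM ferrostatin-1 backs up ferroptosis, since bipyridyl grabs other metals too.

Not every lab sees this split, and the data behind it are slim. Rescore your existing movies by group to see whether you do.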